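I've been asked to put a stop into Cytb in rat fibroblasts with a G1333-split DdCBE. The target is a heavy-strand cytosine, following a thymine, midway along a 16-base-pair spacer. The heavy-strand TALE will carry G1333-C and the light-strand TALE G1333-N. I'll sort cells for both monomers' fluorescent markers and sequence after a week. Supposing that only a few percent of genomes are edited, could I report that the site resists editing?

Poor transfection is the obvious suspect, but I'll be sequencing only cells that received both monomers.

What bothers me more is that the enzyme comes in two unlike pieces, which can be mounted either way round, and I'm trying only one way. An enzyme assembled on a helix needn't reach both strands equally, probably because its mounting sets which way it faces. A weak result can then belong to the construct and be blamed on the sequence.

Geometry won't tell me which way is better. That is known from mouse cells, where a central cytosine is edited best with the C-terminal half on the TALE recognizing the other strand. Mine sits on the TALE recognizing the target's own strand. For rat this is only a suspicion, but I could be underestimating a usable site, so I couldn't call it resistant.

I'll build the version with G1333-C on the light-strand TALE and G1333-N on the heavy-strand TALE, and sequence it beside the original after a week. If the preference carries over, it should edit more. In the better orientation, I'll compare all four pairings of two TALEs per side by sequencing the whole mitochondrial genome. If off-target editing stands well above that in untreated cells, I'll lower expression with a 3′ hammerhead ribozyme, T2A linkage or both, and measure the target again.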